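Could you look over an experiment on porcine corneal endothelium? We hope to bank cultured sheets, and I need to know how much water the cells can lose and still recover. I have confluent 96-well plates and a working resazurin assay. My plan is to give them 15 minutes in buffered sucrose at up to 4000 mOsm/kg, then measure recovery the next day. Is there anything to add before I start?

Add a NaCl series at the same osmolalities, on the same plates. Sucrose can injure attached endothelium more than salt does at equal nominal osmolality, so your plan could blame water loss for damage that depends on the sugar. Switching entirely to salt could give a limit that is unsafe in sugar solutions.

Make both series in one isotonic HEPES saline with calcium and magnesium, covering 500 to 4000 mOsm/kg in increments of 500. At molality m, sucrose contributes about m(1 + 0.095m) Osm/kg and NaCl contributes 1.85m to 2.0m. Verify the solutions with an osmometer.

Read resazurin before the exposure and 24 hours after the return to isotonic conditions. Divide each well's after-to-before ratio by that of isotonic controls given the same washes. Set your limit below the first appreciable decline in either curve, and confirm it in the full banking procedure.

Evidence for the solute difference is narrow, and laboratories disagree, so let your plates show whether it applies to cornea. If the curves separate, recheck the osmolalities and look for detached cells.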